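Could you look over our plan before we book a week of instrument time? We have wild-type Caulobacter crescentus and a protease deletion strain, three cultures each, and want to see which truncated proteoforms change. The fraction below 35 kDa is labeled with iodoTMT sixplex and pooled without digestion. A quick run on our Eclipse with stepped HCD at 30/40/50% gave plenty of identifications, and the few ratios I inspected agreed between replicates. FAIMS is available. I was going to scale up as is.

Change the fragmentation first. Agreeing ratios tell you nothing about how many proteoforms lack ratios altogether. Energies that sequence an intact protein liberate its reporters poorly, so I would proceed as follows.

1. In your existing run, divide the cysteine-containing identifications with six reporters by all cysteine-containing identifications. The answer may be just a quarter.
2. Rerun with two MS2 events per precursor, 25% CID to identify and 80% HCD to quantify, isolating 2 m/z.
3. Recalculate that fraction. Expect something near 60%, with almost a third fewer identifications. The energies are only starting points, so choose by the number fully quantified.
4. Use stepped FAIMS voltages to gain depth and lessen ratio compression.
5. With FLASHDeconv, merge reporters from scans whose deconvolved precursor masses agree within 10 ppm and 30 seconds. Retain cysteine-containing proteoforms with all channels.

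Budget the week using identifications × cysteine-containing fraction × measured completeness. Bear in mind that any truncation product without a cysteine cannot be quantified with this label.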